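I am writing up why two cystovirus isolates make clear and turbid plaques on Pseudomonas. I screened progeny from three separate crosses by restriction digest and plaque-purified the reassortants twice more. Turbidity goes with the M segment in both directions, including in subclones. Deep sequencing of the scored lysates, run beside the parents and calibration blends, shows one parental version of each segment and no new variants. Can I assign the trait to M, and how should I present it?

Yes, assign it to M. Such assignments become doubtful when a stock's identity rests on dilution cloning and a few restriction sites, because it may then hold both versions of a segment or carry unnoticed mutations. You have reads from the very lysates you scored, and they show neither. The trait also persists in subclones and follows M through independent and reciprocal reassortants, so further purification would add little.

Make a table with one row per clone, giving its cross, the parental origin of L, M and S, and its plaque type. Put both parents at the top. Group subclones under their founder so that readers do not count them as independent isolates. Show that plaque type changes with M regardless of the other segments in your panel, and include photographs taken with the same host, agar and incubation time.

State that M determines the difference in turbidity between these isolates under your plating conditions. Keep the claim at the level of the segment, since M carries several genes.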